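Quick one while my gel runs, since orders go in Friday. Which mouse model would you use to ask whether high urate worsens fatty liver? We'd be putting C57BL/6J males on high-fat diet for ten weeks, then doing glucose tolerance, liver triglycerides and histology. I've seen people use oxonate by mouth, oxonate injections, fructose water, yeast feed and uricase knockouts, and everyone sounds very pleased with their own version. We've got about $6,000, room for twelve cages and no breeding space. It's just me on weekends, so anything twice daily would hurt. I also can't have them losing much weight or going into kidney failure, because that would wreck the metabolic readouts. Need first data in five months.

I'd use 2% potassium oxonate milled into the high-fat diet, which should raise urate modestly without daily dosing. Fructose and yeast confound metabolism, and knockouts risk kidney failure.

1. On Friday, order 60% fat and matched low-fat diets, each with and without oxonate, since milling takes weeks.
2. Pilot the two high-fat diets for two weeks, six mice each, checking intake, weight, creatinine and urate at lights-on.
3. If urate barely rises, try 3%. If they eat poorly, switch to once-daily gavage at 250 mg/kg, accepting transient peaks. Its effect varies between labs and it can injure kidneys, so recheck post-dose urate and creatinine after a week.
4. Run four groups of twelve, three cages each, accounting for cage in the analysis. Test glucose tolerance in week nine and collect liver and kidneys in week ten.

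That just fits five months, and probably $6,000 with in-house histology.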